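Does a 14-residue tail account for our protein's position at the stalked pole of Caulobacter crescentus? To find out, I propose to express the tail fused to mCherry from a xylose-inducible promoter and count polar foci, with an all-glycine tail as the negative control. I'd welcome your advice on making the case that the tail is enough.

Make monomeric sfGFP, with arginine 206, your deciding tag. In liquid-grown E. coli, the peptide TlsN forms mCherry foci and passes a glycine control like yours, yet barely localizes with monomeric sfGFP. Whether this carries over to Caulobacter is unsettled, so start by comparing the monomeric fusion with dimerizing R206A and N149Y versions, each of which restores TlsN foci. Match linker, vector and induction, and check that your full-length protein localizes with the monomeric tag. Claim sufficiency if the monomeric tail fusion forms foci. If only the two dimerizing versions do, claim sufficiency when dimerized.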